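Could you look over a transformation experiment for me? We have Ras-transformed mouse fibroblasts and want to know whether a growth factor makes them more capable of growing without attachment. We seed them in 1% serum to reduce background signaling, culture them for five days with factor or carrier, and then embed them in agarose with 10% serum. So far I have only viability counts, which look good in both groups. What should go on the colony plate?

Plate four groups: carrier and factor after 1% serum, and carrier and factor after 10%. Days spent in low serum can leave normally competent cells barely able to form colonies, and rich agarose may not rescue them. With only your planned pair, a factor that maintains existing ability could appear to confer a new one.

This effect is documented only thinly, in a human cancer line, so first pilot untreated fibroblasts after both precultures. If they form colonies equally well, your original pair is enough.

Otherwise, hold each group at its assigned serum level from seeding, with no extra attachment or recovery period for any one group. Collect all four into 10% serum, count each three times, and embed equal viable numbers in triplicate. After 10 to 20 days, calculate colonies per viable cell plated, and take factor minus carrier at each serum level.

Growth in the 10% carrier group shows that the assay works. If the factor beats only the 1% carrier group, it may be preserving or restoring growth. An increase at both levels supports a broader gain.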